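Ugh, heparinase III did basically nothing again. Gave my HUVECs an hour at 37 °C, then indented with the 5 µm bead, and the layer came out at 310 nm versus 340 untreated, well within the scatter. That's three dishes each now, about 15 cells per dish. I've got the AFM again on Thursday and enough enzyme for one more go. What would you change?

I'd spend the last aliquot on a run that also shows whether the enzyme worked. A 30 nm difference with three dishes can't separate failed digestion from a small real effect.

My first suspect is too little heparan sulfate, which is common in static HUVECs. Before Thursday, stain untreated cells with the 10E4 antibody, which costs no enzyme. Check for apical signal, since the matrix underneath stains too. If it's weak, save the enzyme for cells several days past confluence, ideally after 24 hours of flow.

Next is lost activity. Avoid refreezing, and digest in a small volume of serum-free buffer with calcium and 0.1% BSA, at around 0.5 to 1 Sigma unit/mL for two hours. Check your units, because one IU is about 600 Sigma units. Include a small coverslip for 3G10 staining, which detects the stubs left by digestion.

On Thursday, measure the same cells before and after treatment, alongside a buffer-only dish. Compare brush density or force at a fixed separation as well as length, since hyaluronan and other components can maintain the height of a depleted layer.

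If staining shows no digestion, replace the enzyme. If it confirms digestion but the curves don't change, heparan sulfate probably contributes little to your measured layer, and I'd try hyaluronidase or neuraminidase next.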